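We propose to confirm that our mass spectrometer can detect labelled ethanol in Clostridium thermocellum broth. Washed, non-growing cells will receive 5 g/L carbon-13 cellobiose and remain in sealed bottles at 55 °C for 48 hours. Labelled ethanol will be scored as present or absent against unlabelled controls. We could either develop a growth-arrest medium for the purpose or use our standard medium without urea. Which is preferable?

Most reviewers would worry about ethanol from stored glycogen, but reserves laid down beforehand are unlabelled and cannot mimic your signal. A subtler issue is that one option withholds a nutrient while expecting metabolism to continue. Cells short of a supporting ingredient can stop working with fuel to spare. Without urea, this organism slows after about a day and leaves half its cellobiose, possibly because glycolytic enzymes need ammonium. That is why extended rate measurements call for keeping urea and limiting sulfur.

To mislead, however, the stall must affect the quantity being judged. It may well happen in your bottles, but you are scoring only presence. Ethanol made on the first day stays in the sealed bottle, and fermenting even half that sugar provides plenty. Use the standard medium without urea, and harvest at 48 hours as proposed.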